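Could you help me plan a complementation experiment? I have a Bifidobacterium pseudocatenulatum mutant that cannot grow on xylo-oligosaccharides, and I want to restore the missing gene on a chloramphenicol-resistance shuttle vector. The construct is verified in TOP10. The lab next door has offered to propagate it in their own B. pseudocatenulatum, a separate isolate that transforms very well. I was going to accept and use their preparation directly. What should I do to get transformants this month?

Make the DNA in dam⁻ dcm⁻ E. coli instead. Your neighbors' isolate may have different restriction–modification systems from yours, and its methylation could lower your yield below that of unmethylated plasmid. Being easy to transform does not make it a good donor.

Retransform the verified construct into the dam⁻ dcm⁻ host, because TOP10 methylates DNA too, and purify it. Add 0.5–1.5 µg to 100 µL of cold, glycerol-washed cells and leave them on ice for 15 minutes. Pulse for about 5 ms in a 1 mm cuvette, tuning from 1.5 kV. Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C, then select for two to three days.

Evidence on mismatched donors covers few strains, so you can test their offer. Give one batch of your mutant equal amounts from both sources, in triplicate, alongside a no-DNA control. Divide colonies by the product of micrograms and fraction plated, and adopt their host only if it wins.

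Also confirm that the replicon suits your strain, since no DNA source can fix an incompatible one.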